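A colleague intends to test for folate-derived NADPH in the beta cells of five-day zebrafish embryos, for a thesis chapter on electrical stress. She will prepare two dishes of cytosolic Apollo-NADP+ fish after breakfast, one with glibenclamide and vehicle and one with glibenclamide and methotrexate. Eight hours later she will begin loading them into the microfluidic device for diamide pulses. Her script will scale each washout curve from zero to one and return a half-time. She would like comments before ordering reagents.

Most people would start just as she does, with the inhibitor alongside the stressor and recovery speed as the outcome. Here either choice is enough to hide the effect. Methotrexate confined to the final hour lowers the NADPH/NADP+ recovery plateau, whereas day-long co-treatment removes the drop. Half-time does not detectably change with the short dose, and her scaling would discard the plateau difference.

The timing probably matters because stress builds extra NADP+ through NAD kinase, and prolonged methotrexate blocks that build-up. Compensation from other NADPH sources or a shifted baseline could also be responsible, so she would need NADP(H) pool measurements to credit the kinase. The following revision works regardless.

1. Treat 10 to 15 embryos per group with 20 µM glibenclamide for a full eight hours.
2. Deliver 50 µM methotrexate or vehicle seven hours in. Replace the two communal dishes with staggered wells, so that the last fish imaged has the same exposures as the first.
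3. Add unstressed controls, in which an hour of methotrexate should not detectably affect either measure, and an unresponsive sensor variant, which should remain flat. Give another stressed group 200 µM UK5099 for the final hour. This pyruvate-cycling block should add to the slowing caused by stress.
4. Image a five-minute baseline, a five-minute exposure to 10 mM diamide and a ten-minute washout.
5. Fit each period on its own, using unscaled anisotropy, r, and an unconstrained endpoint. Output r(20 min) − r(5 min) and the time to the midpoint of that fish's recovery. Because r falls as NADP+ rises, a more negative difference indicates poorer restoration.
6. Inspect absolute baselines, and confirm that diamide drives r down equally far and fast across groups.

She should go ahead once methotrexate is moved to the final hour and her script reports the plateau with the half-time.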